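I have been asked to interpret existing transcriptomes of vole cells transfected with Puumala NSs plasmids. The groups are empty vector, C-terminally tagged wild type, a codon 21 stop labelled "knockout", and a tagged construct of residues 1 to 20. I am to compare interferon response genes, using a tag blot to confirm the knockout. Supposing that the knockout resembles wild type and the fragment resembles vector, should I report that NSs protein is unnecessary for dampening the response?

The stop is at codon 21, which leaves 20 residues to be made. In a human cell line, this plasmid allele loses its tagged bands while inhibiting an interferon reporter at least as well as wild type, and the tagged fragment is inactive. My own view is that the free peptide does the inhibiting. I cannot assume that vole cells respond identically, but neither the blot nor the fragment group can justify the label "knockout".

What I lack is a matching plasmid that makes nothing. I will request a codon 2 stop, blotted for downstream products, to be run in vole cells beside wild type, empty vector and the original codon 21 plasmid, with its downstream sequence intact and its peptide unfused. Measuring a few response genes by qPCR in independent transfections will serve. Any rerun of the fragment needs an untagged partner. If codon 21 dampens those genes more than codon 2 does, it is not null.

Today I will relabel the group "truncation", analyse it as such, and leave dispensability out of the report until the codon 2 samples arrive.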